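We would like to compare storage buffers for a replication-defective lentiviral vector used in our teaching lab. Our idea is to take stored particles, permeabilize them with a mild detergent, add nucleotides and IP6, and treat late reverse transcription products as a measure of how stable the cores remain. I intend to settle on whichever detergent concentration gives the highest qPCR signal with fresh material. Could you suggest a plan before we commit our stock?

Choose the detergent concentration by how much the reaction depends on IP6 as well as by its signal. In HIV-1 particles opened with melittin, doses below roughly 2.5 µg/mL can yield late DNA without any IP6 being added. Plentiful product therefore doesn't establish that an assay is sensitive to core stability. Your detergent may well behave similarly at the gentle end, so test that on fresh vector.

Fix the particle concentration and prepare a detergent series spanning at least tenfold. At every level, measure late DNA with 40 µM IP6 and without it. Include a detergent-free sample, and a sample with no dNTPs to show any plasmid remaining from production. You want a level that preserves strong synthesis with IP6 and loses a clear share of it without.

Should the pairs look alike, try stronger permeabilization. You could also try 10 µg/mL melittin at 50 nM capsid protein, which works for purified, envelope-protein-deficient HIV-1, although that number won't translate into a detergent dose. Commit your stock to the buffer comparison once one condition shows both good yield and clear dependence.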